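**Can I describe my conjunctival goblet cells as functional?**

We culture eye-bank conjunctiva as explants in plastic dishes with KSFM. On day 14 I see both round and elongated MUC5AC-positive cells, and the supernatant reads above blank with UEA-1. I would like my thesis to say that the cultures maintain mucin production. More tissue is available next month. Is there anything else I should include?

You cannot claim that yet. Both signals can survive after MUC5AC mRNA is undetectable and full-size protein has nearly gone, perhaps because old stores remain. Under your conditions, expect the transcript to drop on the order of a thousandfold in about a week. Do the following with your next tissue.

1. Isolate some epithelium from each donor with dispase and freeze RNA and protein immediately. Without this baseline, you will miss the early loss. Collect sister outgrowths, minus explants, on days 7 and 14.

2. Quantify MUC5AC by RT-qPCR with stable references such as CYC1, ATP5B, RPL13A and TOP1. Calculate ΔCq as MUC5AC Cq minus mean reference Cq. At near-100% efficiency, the fraction retained is 2^−(ΔCq of culture − ΔCq of day 0). A negative counts only when the references and day-0 MUC5AC amplify.

3. Run the UEA-1 assay on both lysate and supernatant, using identical collection intervals and dividing by total cell protein. Compare each across the two harvests. Their ratio cannot show success, and the lectin also binds other glycoproteins.

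4. Separate reduced lysates on a 3–8% Tris-acetate gel and probe for MUC5AC. Measure the smear around and above 500 kDa per microgram loaded. Do not rely on 100–200 kDa bands, MUC2 or MUC6, which can all persist.

5. Score round and elongated positive cells separately, adding CK13 and MUC1 as squamous markers. Elongated cells bearing these might be losing goblet identity, but that is unproven.

Make your claim only if mRNA stays quantifiable, the smear stays clear, and both hold up from day 7 to 14 along with storage and secretion. Check them against day 0 too. Absent transcript means failure, however good the staining looks.

The supporting evidence is limited, so set acceptable declines from sister-culture scatter and minimum levels from pilot donors. These bulk assays also cannot distinguish goblet cell shutdown from overgrowth by other cells.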